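A transporter biochemist naturally expects a pump that reopens after splitting ATP to stay shut once splitting is prevented. Some mutant pumps nevertheless reopen on time, because closure can simply run backwards.

A microbiologist similarly expects deleting an antibiotic's first biosynthetic gene to eliminate it. Yet the mutant may go on protecting roots, probably by finishing the compound from an intermediate found in its surroundings.

Each intervention leaves a detour open. Consider a worked case.

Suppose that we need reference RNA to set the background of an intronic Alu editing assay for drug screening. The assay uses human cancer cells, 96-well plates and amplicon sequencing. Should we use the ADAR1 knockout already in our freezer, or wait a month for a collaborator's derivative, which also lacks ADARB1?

A blank made by blocking one source still contains whatever other sources contribute. The detour here, corresponding to reversed closure or the scavenged intermediate, is ADAR2, encoded by ADARB1. Its editing would raise the supposed background, making partial inhibition look complete.

Wait for the double knockout. An ADAR1 knockout can retain almost half of clustered Alu editing, predominantly in introns. This is not found uniformly across laboratories, so measure G/(A+G) for each amplicon in all three genotypes. Keep amplicons whose signal falls by at least 85% in the double knockout, and take their background from it. Reserve the single knockout for establishing how much of each signal requires ADAR1.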